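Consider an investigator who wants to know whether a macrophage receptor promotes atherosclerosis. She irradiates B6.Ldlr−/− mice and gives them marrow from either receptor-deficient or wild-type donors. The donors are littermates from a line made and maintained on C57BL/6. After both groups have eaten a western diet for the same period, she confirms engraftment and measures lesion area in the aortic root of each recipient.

Such data arise because transplanted marrow replaces the cells that build plaque, bringing the donor's inherited susceptibility with it. When donor strains differ, resistance can apparently outweigh harm from alloreactivity, so each donor's marrow must be tested with and without T cells. Evidence for that is mixed, and anyone using two strains should check it in marrow-only recipients. These donors, however, share one background with each other and their hosts. Compare the two groups directly, reporting the difference in mean lesion area and its confidence interval as the effect of losing the receptor from blood cells.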